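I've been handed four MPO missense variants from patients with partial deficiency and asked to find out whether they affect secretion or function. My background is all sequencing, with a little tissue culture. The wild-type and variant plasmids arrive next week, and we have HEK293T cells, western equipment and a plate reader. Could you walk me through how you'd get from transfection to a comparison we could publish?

I'd measure MPO protein and activity in both cells and medium. The fraction in the medium reports secretion, and activity per unit of MPO reports function.

Start by getting wild type working. Transfect six-well plates at about 70% confluence with 2 µg DNA per well, alongside empty vector. Next morning, change to complete, phenol red-free medium with catalase, testing with and without 5 µM hemin. Peroxide in culture medium irreversibly inactivates MPO, so without catalase a poorly secreted variant could also look catalytically defective. Start near 0.5 µM, and check that more doesn't raise activity per unit of MPO. Collect and replace the medium after 24 hours, collect again at 48, then spin and pool the harvests. Lyse the cells in 1% Triton X-100 with protease inhibitors and 50 nM catalase. Avoid azide, which inhibits MPO.

Blot known fractions of each under reducing conditions, with tubulin to reveal leakage into the medium. If serum distorts the lanes, enrich MPO on SP-Sepharose. Expect mostly the roughly 90 kDa precursor, since 293T cells produce the mature 59 kDa heavy chain inefficiently. For activity, capture MPO on an antibody-coated plate, wash away the catalase, and read initial rates with TMB or Amplex Red plus peroxide against purified MPO. Normalise to a separate ELISA or unsaturated blot, preferably using polyclonal antibodies so variants aren't missed.

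Then run all four variants, wild type and empty vector in at least three independent transfections, ideally adding the known defective variant R569W. Compare log-transformed values by ANOVA, blocking by experiment, with Dunnett's test against wild type.

If signal is weak or the variants look normal, make stable HEK293 or K562 lines, since transient overexpression can hide maturation defects.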